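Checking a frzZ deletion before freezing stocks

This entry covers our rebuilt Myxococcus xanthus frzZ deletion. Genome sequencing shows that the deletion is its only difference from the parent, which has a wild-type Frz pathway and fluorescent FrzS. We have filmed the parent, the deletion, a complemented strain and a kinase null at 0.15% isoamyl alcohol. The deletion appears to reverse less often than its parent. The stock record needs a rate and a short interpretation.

Scarce reversals can reflect excess signal when a strongly stimulated strain has lost a brake, such as the FrzE receiver domain. This strain retains that brake and lacks only an amplifier, so score the existing movies and interpret them in the usual way.

1. Use tracks lasting at least 10 minutes, with frames about 15 seconds apart, so that infrequent events have a chance to appear.

2. Accept only direction changes in which FrzS changes poles, because stick-slip motion can imitate a reversal.

3. Divide accepted events by tracked time for each independent culture. This corrects for unequal observation times and shows the variation between cultures.

4. Compare the deletion with the parent and the null. Expect an intermediate rate, since the kinase still works without its amplifier.

5. Check that complementation brings the rate back toward that of the parent, which ties the defect to frzZ.

If these checks hold, enter the rate and dose, describe the phenotype as reduced pathway output, and freeze the stock.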